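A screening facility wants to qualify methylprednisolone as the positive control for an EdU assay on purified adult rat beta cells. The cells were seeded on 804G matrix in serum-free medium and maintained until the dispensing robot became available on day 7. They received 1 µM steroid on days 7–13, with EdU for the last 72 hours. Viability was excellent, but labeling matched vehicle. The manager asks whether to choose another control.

**1. What is the usual reading, and what is wrong with it?**

Healthy cells with flat labeling usually suggest an inactive compound. However, these cells can lose their proliferative response to glucocorticoids by day 6 while staying alive. The record should say, "No increase when started on day 7; inconclusive because cells may have lost responsiveness." Extra wells or longer labeling will not help.

**2. How can the facility settle the matter?**

It should split each preparation between treatment on days 1–7 and days 7–13. Both arms get EdU for their final 72 hours and vehicle controls of the same age. A response in the early arm alone confirms a timing effect. If neither responds, staff should check dose, glucose and EdU detection.

**3. How should the control be run if imaging stays on day 13?**

Staff should start on day 1, by hand if necessary, and never after day 3. They should renew medium and steroid every three days and label on days 10–13. Continuous exposure keeps recruiting cells for about two weeks, so the signal will still be there.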